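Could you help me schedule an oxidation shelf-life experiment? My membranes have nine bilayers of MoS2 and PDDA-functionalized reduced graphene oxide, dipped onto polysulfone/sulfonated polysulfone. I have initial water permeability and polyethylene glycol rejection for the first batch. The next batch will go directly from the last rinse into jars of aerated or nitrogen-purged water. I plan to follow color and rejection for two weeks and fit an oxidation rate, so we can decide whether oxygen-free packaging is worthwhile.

Secure the coating before starting the clock. Never-dried films can partly detach from this support in water. That also causes fading and leakage, so your fitted rate could describe peeling instead of oxidation.

1. After the last rinse, give the membranes 10 minutes at 60 °C, and only then put them in the jars. Avoid complete drying, which collapses support pores. With your nanosheet polycation, expect to lose roughly a fifth of the permeability, mostly through the support.
2. Take new baselines after this treatment. Measure steady-state polyethylene glycol rejection and calculate permeability as volume/(area × time × pressure). Include bare supports with and without drying.
3. Soak a few undried coated coupons alongside the others. The adhesion evidence is only visual and covers one drying condition, so confirm the benefit yourself.
4. At every sampling, look for floating brown film and bare patches before measuring rejection. Record detached coupons as adhesion failures.
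5. Compare aerated and purged storage using intact coupons only. Faster deterioration in aerated water would then support oxygen-free packaging.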